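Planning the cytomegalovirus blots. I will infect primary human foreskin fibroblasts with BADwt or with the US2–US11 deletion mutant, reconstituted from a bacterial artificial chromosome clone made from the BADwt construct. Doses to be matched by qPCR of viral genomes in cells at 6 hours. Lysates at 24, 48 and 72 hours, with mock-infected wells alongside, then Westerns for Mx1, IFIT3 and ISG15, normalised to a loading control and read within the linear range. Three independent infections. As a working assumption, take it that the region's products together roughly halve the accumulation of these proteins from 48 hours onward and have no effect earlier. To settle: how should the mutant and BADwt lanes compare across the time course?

Could a stray change in the mutant clone confuse the comparison? It would have to alter interferon responses or viral growth appreciably. The mutant derives directly from the BADwt construct, nothing suggests such a change, and matching intracellular genomes at 6 hours evens out differences in entry. The deletion should set the pattern, and removing a twofold suppression doubles the signal.

Mock lanes should be faint or blank. At 24 hours, both viruses should give similar Mx1, IFIT3 and ISG15 bands above mock. At 48 and 72 hours, all three should be roughly twice as strong in the mutant as in BADwt after normalisation, with some scatter between infections.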